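A colony on a plate containing two drugs is supposed to record one fusion between differently resistant fungal parents. I've been reading that some mutants unable to merge their nuclei fuse normally under the microscope but give few colonies, probably because the products stall or die. The count bundles fusion with growth, and so undersells fusion.

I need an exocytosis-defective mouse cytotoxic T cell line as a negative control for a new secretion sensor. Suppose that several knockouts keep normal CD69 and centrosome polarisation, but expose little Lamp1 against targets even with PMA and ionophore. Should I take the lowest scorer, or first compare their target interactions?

My score bundles things too, with attachment in place of growth, so it could undersell a line's ability to secrete. If that line then lit up my sensor under drugs alone, I might discard a good sensor.

The drugs bypass TCR signalling, but robust degranulation can still depend on integrin adhesion and force, even with those normal markers. Other labs' results are mixed, so I'll check my controls with 10 µg/mL LFA-1-blocking antibody against an isotype.

I'll compare interactions first, measuring conjugation, ICAM-1 adhesion and pulling. Then I'll choose a line that passes all three yet responds poorly to 10 ng/mL PMA and 1 µM A23187 alone, provided that wild-type cells rise clearly above background.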